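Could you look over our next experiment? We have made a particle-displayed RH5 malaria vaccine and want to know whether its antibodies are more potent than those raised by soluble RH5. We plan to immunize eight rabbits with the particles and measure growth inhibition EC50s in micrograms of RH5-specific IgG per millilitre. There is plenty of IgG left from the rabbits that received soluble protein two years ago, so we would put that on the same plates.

Add a fresh soluble RH5 group on its original regimen. Randomize one batch of rabbits among particles, soluble protein and negative controls, then immunize and bleed them together. Calculate the geometric mean EC50 ratio and its confidence interval from these animals only.

Limited evidence shows that identically vaccinated cohorts can differ two- to threefold in specific-IgG potency, and sharing plates cannot remove that.

Keep your leftover IgG separate, for checks. Disagreement with its earlier results suggests drift or storage damage. If it agrees with those but differs from the fresh soluble group, suspect cohort or vaccine lot.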